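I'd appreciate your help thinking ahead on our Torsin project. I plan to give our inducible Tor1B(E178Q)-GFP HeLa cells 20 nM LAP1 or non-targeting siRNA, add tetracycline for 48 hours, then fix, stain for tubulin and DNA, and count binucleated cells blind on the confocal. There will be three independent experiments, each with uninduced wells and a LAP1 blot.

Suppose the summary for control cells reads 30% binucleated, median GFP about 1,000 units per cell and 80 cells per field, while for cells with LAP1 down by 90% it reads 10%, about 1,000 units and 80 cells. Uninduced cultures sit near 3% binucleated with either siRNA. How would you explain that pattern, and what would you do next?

Let's subtract the background first. Induction adds 27 percentage points of binucleation in control cells and 7 after LAP1 knockdown, so we lose about three quarters of the induced effect. The shared 3% baseline tells us that knockdown alone does little to this readout.

Could we simply have less mutant protein after knockdown? We would need a substantial drop to explain that much suppression, yet median GFP is about 1,000 units in both. Medians can hide a difference in the brightest cells, and binucleated cells tend to be larger, but neither is likely to conceal a large loss of expression. Comparing binucleation within matched GFP bins in the same images would check this cheaply.

Next, a cell must attempt division to become binucleated, so slower cycling could mimic rescue. Both conditions have 80 cells per field, although that does not quite mean equal cycling, because failed cytokinesis adds a nucleus without adding a cell. Counting nuclei gives us about 104 against 88. With equal seeding, that is roughly a quarter of a doubling, against the roughly two doublings expected in 48 hours. It is far too small to explain the suppression, and the matched density also argues against major cell loss.

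Finally, a single siRNA could act through another transcript. We have no particular sign of that, but it is the remaining alternative worth testing directly.

Our best reading is that LAP1 is needed for most of the binucleation caused by Tor1B(E178Q). The hydrolysis-defective mutant probably stays bound to LAP1, its activator at the nuclear envelope, and disturbs mitotic membrane behaviour and cytokinesis. The remainder could reflect residual LAP1 or another partner. Next we should confirm with a second siRNA and restore siRNA-resistant LAP1, expecting binucleation to climb back towards 30%. LULL1 knockdown would then test cofactor specificity, and live imaging would show where division fails.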